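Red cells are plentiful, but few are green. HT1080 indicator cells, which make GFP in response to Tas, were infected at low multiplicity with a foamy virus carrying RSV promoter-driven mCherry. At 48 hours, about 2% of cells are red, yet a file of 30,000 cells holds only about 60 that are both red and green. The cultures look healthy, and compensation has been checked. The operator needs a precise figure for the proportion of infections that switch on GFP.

A constitutive marker also labels cells whose viral genomes are silent or defective. GFP needs Tas, which must start from a weak internal promoter, so expect only about one red cell in ten to be green at two days, even in permissive cells. That figure rests on narrow evidence, so use your own pilot values.

1. Calculate the red fraction f and the green share of red cells p. Here they are 0.02 and 0.1.
2. Choose a double-positive count k. The relative standard error of p is about sqrt((1 − p)/k), so 400 gives roughly 5%.
3. Acquire N = k/(f × p) cells, here 200,000. Assuming that half turn green would leave you fivefold short. Size each condition separately.
4. Report both the red titer and p.

To test the indicator, express linked RFP and Tas constitutively from an unrelated vector. Most red cells should turn green, although this may supply more Tas than infection does. Switching to a virus with Tas-linked mCherry would improve overlap simply by hiding the inactive majority. Do not call that majority latent without showing reactivation.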